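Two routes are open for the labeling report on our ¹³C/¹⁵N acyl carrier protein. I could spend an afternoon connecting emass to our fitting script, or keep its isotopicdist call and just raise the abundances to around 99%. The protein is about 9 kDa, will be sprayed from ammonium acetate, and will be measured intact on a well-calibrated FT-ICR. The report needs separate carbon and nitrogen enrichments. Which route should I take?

Keeping the old call feels conservative, but it means trusting code in a region where our experience of it counts for little. Being allowed to change a parameter doesn't mean the rest of an algorithm adapts. Its hidden choices can end up limiting the whole analysis.

Here I'd be moving from about 1% heavy carbon to about 99%, with the numerical machinery unchanged. The two enrichments can compensate for each other in envelope shape, so I depend on peak positions to separate them. With faulty positions I might report the wrong pair, or blame the spectrometer for a fit that won't converge.

So I'll spend the afternoon. Near full enrichment, isotopicdist can misplace intact-protein peaks by more than 15 ppm, about 0.14 Da here, while a joint fit needs 1 ppm. Its natural-abundance Fourier settings and reference mass are probably at fault. With so little evidence, and no known direction, I won't rely on an offset or a wider window.

Once emass is supplying direct centroids, I'll require its 100% mass to agree with hand arithmetic well within 1 ppm, and check its mean mass at 99% against the abundance-weighted atomic masses. Then I'll fit both enrichments in final steps of 0.1 percentage point, matching within 1 ppm, and accept only a compact minimum away from the grid's edge.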